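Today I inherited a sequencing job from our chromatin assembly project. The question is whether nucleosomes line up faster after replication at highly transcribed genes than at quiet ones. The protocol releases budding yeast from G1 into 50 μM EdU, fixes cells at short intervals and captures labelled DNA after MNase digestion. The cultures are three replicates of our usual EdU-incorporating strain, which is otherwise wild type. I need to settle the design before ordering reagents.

Every culture here has intact CAF-1, and my comparison is between genes in the same cells. With cac1Δ in the design, I would worry that this dose could activate the checkpoint and impede S phase, and I would move all strains to a heavy-to-light isotope shift with CsCl separation. Wild type tolerates these conditions. EdU also gives stronger enrichment and reaches DNA about three minutes old, which matters because organization is mostly restored by five. I will order the EdU, follow the protocol and compare promoter-aligned profiles between the gene classes.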